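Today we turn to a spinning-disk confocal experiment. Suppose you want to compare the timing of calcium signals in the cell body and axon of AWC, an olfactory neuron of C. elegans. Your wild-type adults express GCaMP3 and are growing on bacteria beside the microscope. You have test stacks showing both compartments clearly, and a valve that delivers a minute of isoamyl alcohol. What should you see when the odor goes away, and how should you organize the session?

The usual approach is to pick a worm, image it immediately, and expect the familiar rise, perhaps a little smaller because the animal has just eaten. That prediction can be wrong by the entire response. For wild-type adults fresh from food, expect a roughly flat average. Time without food is a prerequisite, although it looks like mere handling in a protocol. The mechanism is unsettled and findings differ between laboratories, so you will test the dependence yourselves.

Begin by moving worms to food-free plates. We don't know how long they need, so try 0, 15, 30, 60 and 120 minutes, with different animals at each interval. Take the shortest that works reliably. Your clock runs from leaving food to stimulation, including mounting and focusing, and every group gets the same time.

Next, record without odor. Prolonged starvation can increase spontaneous AWC activity, though that knowledge comes from larvae and cannot tell you when adults become responsive.

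Image at least ten animals per condition. Average a fixed baseline window to get F₀, calculate (F − F₀)/F₀, and plot each animal's peak after removal beside the mean. Do the same for switches from buffer to buffer, because even pure noise has a positive maximum.

What if the traces are flat? Run starved wild type in that same session. If they respond, your indicator and delivery work. More odor is unlikely to help, as fed animals can stay flat at both 10⁻⁴ and 10⁻³.

If you later add mutants, image every genotype both fed and starved. Animals lacking CMK-1 respond in either state, and with fed animals alone you might mistake that for greater sensitivity.

Finally, a flat trace does not mean that the worm cannot smell, and signals may lie below detection. A longer pulse, another neuron or a more sensitive indicator needs its own comparison of fed and starved animals.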